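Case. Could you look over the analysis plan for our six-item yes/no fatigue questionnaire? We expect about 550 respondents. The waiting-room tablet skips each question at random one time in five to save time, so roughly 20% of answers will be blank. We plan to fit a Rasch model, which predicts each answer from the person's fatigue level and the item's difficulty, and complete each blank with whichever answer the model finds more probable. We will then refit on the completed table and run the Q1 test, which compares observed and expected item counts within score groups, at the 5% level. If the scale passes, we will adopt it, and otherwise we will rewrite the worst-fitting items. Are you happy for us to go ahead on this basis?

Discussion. I have 550 people and six items, so about 660 of 3,300 answers will be blank. The tablet chooses them at random, which means the skipping costs precision without biasing who answers what. The first Rasch fit should be fine.

What happens to a blank next? Suppose the model gives a 70% chance of yes. Among a hundred such people, about thirty would really say no, but the plan writes yes for all hundred. The filled answers have lost the scatter that the Rasch model itself requires. Only 0.8 to the sixth power, about 26% of respondents, will have answered everything, so this touches roughly three quarters of the rows.

My first thought is that answers supplied by the model must flatter it and make passing too easy. But I should carry them into the test. They contribute to the totals that define the score groups, and they push each item towards always no below its difficulty and always yes above it. Q1 responds to departures in either direction, including answers that are too orderly.

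Could refitting absorb that? It can partly, by spreading the item difficulties further apart. However, the table now mixes noisy real answers with deterministic ones, and there is no reason for one set of difficulties to reproduce that mixture in every score group. Q1 also treats all 660 inventions as observations. I am sure the 5% level is no longer justified, and I think the likelier harm is rejecting a sound scale, though I cannot put a rate on it. The team would then rewrite items for misfit that the analysis created.

Using only complete respondents would be valid, but about 144 people would give a weak test. Rasch estimation does not need a full table anyway.

So I would not approve this version. I would leave the blanks empty, fit by conditional maximum likelihood and calculate the Q1-type discrepancy from answered items only, taking its 5% threshold from simulated Rasch datasets given the same skips and refitted identically.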